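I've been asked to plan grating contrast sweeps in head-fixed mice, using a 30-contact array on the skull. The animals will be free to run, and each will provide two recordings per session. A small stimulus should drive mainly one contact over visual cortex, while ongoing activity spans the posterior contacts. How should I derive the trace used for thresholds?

I'll have one responsive sensor surrounded by others that pick up much the same background. In any such array, subtracting the neighbors can remove noise faster than it removes signal. An all-contact average would probably leave that background and add running artifacts, so I'd miss faint responses and set thresholds too high.

For human responses concentrated at Oz, a small reference cluster including Oz serves as a Laplacian and can improve z-scores and contrast threshold reliability. Whether a mouse's response is compact enough relative to my contact spacing needs testing.

I'll repair bad contacts, map the response, and subtract the mean of the peak contact and its four neighbors. The best single contact will supply my trace, provided it beats the all-contact version on z-scores and agreement between recordings, even at a lower amplitude.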